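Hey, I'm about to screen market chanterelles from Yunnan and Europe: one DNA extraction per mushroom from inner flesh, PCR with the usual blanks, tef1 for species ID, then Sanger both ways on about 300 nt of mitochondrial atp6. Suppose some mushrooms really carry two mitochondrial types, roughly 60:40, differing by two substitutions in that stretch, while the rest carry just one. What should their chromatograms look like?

Direct Sanger sequencing reads the whole pool of PCR products at once. Wherever the two mitochondrial types agree, their signals add up to one peak, and wherever they differ, both bases appear at the same position. Because the differences are substitutions, the molecules stay in register, so you won't get the long stretch of overlapping sequence that follows an insertion or deletion.

Could the minor type be missed? It would have to fall below roughly 10–20% of the product, and yours starts at 40%. Two templates of the same length that differ at only two internal bases should amplify almost equally, so both will be comfortably visible. Peak heights do vary with the dye and the neighbouring sequence, so a true 60:40 mixture might look nearly even at one site and more like 70:30 at the other. Treat the heights as approximate proportions.

The reverse read should show the same two mixed positions with complementary bases. For example, a C/T pair in the forward trace will appear as G/A in the raw reverse trace. If a site falls within the first few dozen poorly resolved bases of one read, the opposite read should cover it well.

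So mushrooms with one mitochondrial type should give clean single peaks throughout the readable sequence. Those with two should give equally clean traces except for two double peaks, one at each substituted position, with the smaller peak very roughly two-thirds the height of the larger and both sites matching between the forward and reverse reads.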